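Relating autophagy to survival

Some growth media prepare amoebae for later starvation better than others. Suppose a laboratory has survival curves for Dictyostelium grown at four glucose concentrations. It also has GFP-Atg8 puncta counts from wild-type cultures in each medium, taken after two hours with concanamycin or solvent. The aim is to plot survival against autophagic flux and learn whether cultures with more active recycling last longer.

The plot is meaningful only if the added puncta reflect autophagy. Concanamycin may also produce other reporter-labeled structures, and if it does so more readily in low glucose, it can create a trend by itself. Wild-type counts cannot expose this.

Before fitting anything, run a drug and solvent time course in all four media, including an autophagy-null strain with the same reporter. Subtract the solvent mean from the drug mean at each point. The usable period opens when lysosomes are impaired and wild type consistently gains puncta. It closes when the null begins responding, or earlier if cells decline or counts saturate.

Choose a time that falls within this period in every medium, accepting a weaker block if necessary. Verify there that the null's confidence interval rules out a response large enough to explain the trend. If two hours falls outside, collect new counts. If the periods do not overlap, try another dose or inhibitor.

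Only then plot survival against log2(drug mean/solvent mean), a relative measure of flux. Inspect the differences and both means too, because baselines may vary with glucose.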